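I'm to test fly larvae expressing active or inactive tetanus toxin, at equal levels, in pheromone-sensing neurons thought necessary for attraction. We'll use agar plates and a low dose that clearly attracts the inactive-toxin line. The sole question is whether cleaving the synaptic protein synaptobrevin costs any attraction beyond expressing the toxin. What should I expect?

Unequal expression is the obvious worry, but the levels match.

My comparator is itself a manipulation, and one that mimics the treatment makes a misleading zero. Supposedly force-free versions of fluorescent tension sensors, for unproven reasons, can read as though pulled. Likewise, inactive toxin can weaken attraction, so calling its score normal may understate normal behaviour.

That could well happen here, but nobody wants the normal score. Any cost of merely expressing the protein belongs in this subtraction, and enough attraction remains for a further fall to show.

I'll run the two groups together, with plates as replicates, and report inactive minus active with a confidence interval. If these neurons' output is needed, I expect the active-toxin larvae to score lower.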